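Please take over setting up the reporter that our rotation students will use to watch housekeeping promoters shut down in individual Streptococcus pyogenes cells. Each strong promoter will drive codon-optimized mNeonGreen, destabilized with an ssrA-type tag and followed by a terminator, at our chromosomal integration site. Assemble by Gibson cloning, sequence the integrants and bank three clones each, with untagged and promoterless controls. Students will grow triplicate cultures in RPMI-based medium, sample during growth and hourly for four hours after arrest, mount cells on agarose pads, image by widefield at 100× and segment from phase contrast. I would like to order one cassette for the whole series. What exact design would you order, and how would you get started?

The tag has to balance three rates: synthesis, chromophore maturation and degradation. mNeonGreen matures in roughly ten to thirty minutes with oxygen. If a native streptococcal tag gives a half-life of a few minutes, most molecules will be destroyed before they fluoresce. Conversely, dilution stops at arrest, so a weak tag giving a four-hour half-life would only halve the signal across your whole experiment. But how much decay do the students actually need? They sample hourly for four hours, so a half-life of two or three hours would give clear dimming, provided the cells start bright. Faster turnover removes protein during growth as well, and with one chromosomal copy viewed by widefield there may be little signal to spare. A slowly fading cell can still be measured, whereas an invisible one cannot. I should therefore choose for visibility first and take the mildest tag that fades enough.

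Tag strengths from E. coli need not transfer in either direction. Its usual compromise, ASV, could be too severe here, and LDD, usually treated as stable, could turn over usefully. I cannot predict that, so LDD must be tested as a real candidate.

I would order one cassette with a promoter slot, a streptococcal ribosome-binding site, codon-optimized mNeonGreen, the strain's own full ssrA tag with its last three residues changed to LDD, a stop and the terminator. Before building the series, derive ASV by PCR and image both behind one promoter beside the untagged and promoterless controls. Then block translation during growth and at arrest. Keep LDD if cells are clearly visible and lose roughly half their signal within the window, moving to a stronger tag only if it fades too little and that tag remains visible.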